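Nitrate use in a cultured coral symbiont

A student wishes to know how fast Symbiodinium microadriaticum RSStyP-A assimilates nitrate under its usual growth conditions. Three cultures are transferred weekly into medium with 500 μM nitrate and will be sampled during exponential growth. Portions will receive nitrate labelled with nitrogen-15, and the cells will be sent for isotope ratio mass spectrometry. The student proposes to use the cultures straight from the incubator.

The proposal is sound. Cultures like these cause difficulty when the readout is a nitrate reductase western blot, because they can show little or no band while growing on nitrate. Here the readout is isotope incorporation, which requires no visible band. The starvation and refeeding used to prepare a blot control would change the cells' nutritional state and could distort the rate. Proceed with the ordinary tracer method.

1. Take an unlabelled sample from each culture to determine the cells' starting nitrogen-15 abundance. Count the cells and measure the nitrate remaining in the medium.

2. Add a known amount of labelled nitrate, about a tenth of the nitrate present or less. Calculate the resulting nitrogen-15 atom percent of the dissolved nitrate.

3. Filter and rinse a portion immediately to check for label carried over on cells and filters.

4. Incubate the remainder at the usual temperature and illumination. Take several timed samples over a few hours to confirm that enrichment rises steadily.

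5. Collect each sample on a precombusted glass fibre filter, recording the volume. Rinse with nitrogen-free artificial seawater, dry the filter, and measure its total nitrogen and isotope abundance.

6. Subtract the cells' starting atom percent from their final atom percent, correcting for carryover. Divide by the difference between the atom percent of the dissolved nitrate and the cells' starting value. This gives the fraction of cell nitrogen acquired from nitrate during the incubation.

7. Multiply that fraction by the nitrogen on the filter, then divide by the incubation time and the number of cells filtered.

The result is nitrogen incorporated per cell per unit time. Treat each culture as one replicate, and report the mean and spread for the unstarved cells, together with culture age and lighting.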